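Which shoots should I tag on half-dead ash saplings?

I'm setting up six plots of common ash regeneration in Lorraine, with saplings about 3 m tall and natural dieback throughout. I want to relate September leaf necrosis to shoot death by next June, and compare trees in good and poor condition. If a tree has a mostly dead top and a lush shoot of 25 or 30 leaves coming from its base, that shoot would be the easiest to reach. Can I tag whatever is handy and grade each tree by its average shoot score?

Grade the trees by their crowns, and keep those lush shoots out of your main analysis.

On naturally infected common ash saplings, shoots carrying more than 20 leaves have less leaf necrosis and much lower mortality by the next growing season than the rest. This is based on a small sample that wasn't matched to the ordinary shoots. They are usually collar sprouts on severely affected trees, so your average could give a nearly dead sapling a good grade. It could also blur the comparison you want, since an ordinary shoot's odds of dying are about four times as high on a tree with dieback as on one with little or none.

Here is how to run it.

1. On each sapling, choose two lower branches you can reach and tag their terminal shoots.
2. Score crown dieback every year as its own variable. A health class built on that stays the same whichever shoots carry the tags.
3. In September, write down each shoot's total leaves, leaves with lesions and leaf scars.
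4. In June, mark each shoot living or dead. If it has been girdled below the annual shoot, mark it missing.
5. Filter out shoots with more than 20 leaves before fitting your model. The number is a starting value rather than a sharp biological boundary.
6. Report that exclusion, with the percentage of shoots involved and their necrosis and mortality.

The reason these shoots do better is unsettled. It might just reflect where and when they get tagged, for example as replacements in hot summers with little disease, in which case adjusting for plot and year would be enough. Step 6 preserves the information either way.

A handful of them will barely shift your overall mean, but one sprout is half the data for a tree with two tags. So on the sapling you describe, record the poor crown, tag surviving lower branches, and put the 30-leaf shoot in a separate table if you follow it.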